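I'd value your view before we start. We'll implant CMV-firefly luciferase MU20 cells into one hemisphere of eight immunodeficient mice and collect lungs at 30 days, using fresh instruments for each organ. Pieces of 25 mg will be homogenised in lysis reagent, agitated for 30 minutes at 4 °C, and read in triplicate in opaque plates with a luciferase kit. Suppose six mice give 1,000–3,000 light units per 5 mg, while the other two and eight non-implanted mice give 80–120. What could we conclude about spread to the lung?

You could conclude that luciferase-expressing tumour cells had very probably reached the lung in six of the eight mice by day 30. In the other two, spread was undetectable in the pieces sampled.

The separation is convincing. Against a background of about 100 light units, your positives are roughly 10 to 30 times higher, and even the weakest is about eight times the highest control. Mouse tissue has no firefly luciferase of its own, and the non-implanted lungs account for background from the tissue and reagents.

What else could put that activity there? My first thought would be carryover from the brain tumour, since a tiny fragment could be very bright. But you're using fresh instruments for each organ, which removes the main route, and opaque plates limit light leaking between wells. Could it be enzyme left over from the injection, or released by dying cells in the brain? Firefly luciferase isn't secreted and loses activity within hours at body temperature. Nothing from the original injection would remain active after 30 days, and free enzyme diluted through the circulation is an unlikely source of a signal this clear. Cells in the lung are much the simplest explanation.

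I'd report it as tumour-derived luciferase activity in the lungs of six of eight implanted mice and none of eight controls, consistent with dissemination from the brain implant. Average the triplicates to give one value per mouse. A homogenate doesn't show whether the cells are within vessels or growing as colonies, so use the term dissemination, and reserve established metastases for something you've seen in sections. If you want approximate cell numbers too, spike known numbers of the same cells into control lung and process them identically.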